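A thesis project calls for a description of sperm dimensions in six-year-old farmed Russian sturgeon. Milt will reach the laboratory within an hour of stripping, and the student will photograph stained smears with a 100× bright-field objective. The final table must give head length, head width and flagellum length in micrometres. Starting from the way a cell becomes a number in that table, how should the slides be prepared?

Choose a preparation that shows the tail without enlarging the head, which for this species means starting with the whole Spermac protocol. The reasoning runs as follows.

A photograph records the cell after processing, so measured head size = original size + change during preparation + reading error. Averaging many cells reduces random reading error. It leaves the change during preparation in place, even when all slides are handled identically.

With Diff-Quik at its standard timing or at one minute per solution, that change is an increase. The same holds for two minutes of eosin on unfixed cells. Time in these solutions swells the heads, although the ingredient responsible is unknown.

The obvious response is to cut the time, and five-second steps do avoid visible swelling. But a flagellum can be measured only as far as it can be seen, and those steps leave it barely visible. Neither short nor long staining therefore supplies the whole table, and a different preparation is needed:

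1. Immerse the smear in Spermac fixative for 5 minutes.
2. Air-dry it at 37 °C for 15 minutes.
3. Stain for 1 minute in each of A, B and C, with a tap-water wash after each.
4. Air-dry it and take the photographs.

This gives clear heads and flagella. It differs from the other methods in fixation, drying and washing as well as dyes, so keep it intact.

Finally, estimate the remaining change, since fixation may cause slight shrinkage. Divide one sample among the laboratory's usual stain, Spermac and an unstained, unactivated phase-contrast mount. Measure about 30 heads and tails from each on coded images, and subtract the unstained means. Positive head differences suggest swelling, negative ones shrinkage, and shorter tails unseen or broken tips. Small gaps may reflect drying or phase halos. With that check recorded, fill the table from the Spermac slides.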